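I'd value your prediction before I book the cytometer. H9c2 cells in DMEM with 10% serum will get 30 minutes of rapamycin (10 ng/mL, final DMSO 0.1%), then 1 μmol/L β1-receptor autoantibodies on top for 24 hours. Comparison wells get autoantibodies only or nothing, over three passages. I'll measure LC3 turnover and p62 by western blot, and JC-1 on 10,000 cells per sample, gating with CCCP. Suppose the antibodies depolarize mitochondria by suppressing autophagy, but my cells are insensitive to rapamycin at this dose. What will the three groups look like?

The rapamycin plus antibody wells should look essentially like the antibody-only wells, and both should differ from the untreated cells. Untreated cells will have active LC3 turnover, relatively low p62 and a high JC-1 red-to-green ratio. Both antibody groups will have reduced turnover, more p62 and a lower ratio, with more cells falling into the depolarized gate, though probably fewer than with CCCP.

Following the mechanism through, the antibodies suppress autophagy, so p62 is cleared more slowly and damaged mitochondria accumulate. Rapamycin could oppose that by inhibiting mTORC1, but if your cells don't respond to 10 ng/mL, which is about 11 nM, the pretreatment leaves that chain intact. On the blot, I'd expect less extra LC3-II to build up under lysosomal blockade in both antibody groups than in untreated cells.

I do notice that only the rapamycin wells get DMSO. Could that separate the two antibody groups? The solvent would have to shift autophagy or membrane potential by an appreciable fraction of the antibody effect. At 0.1% for a day in full serum, that is unlikely in H9c2 cells, so it doesn't change my prediction.

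Across your three passages, then, expect a consistent antibody effect and no rescue, with only ordinary scatter between the two antibody groups. That result would be fully compatible with your proposed mechanism, because autophagy would never have been restored.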